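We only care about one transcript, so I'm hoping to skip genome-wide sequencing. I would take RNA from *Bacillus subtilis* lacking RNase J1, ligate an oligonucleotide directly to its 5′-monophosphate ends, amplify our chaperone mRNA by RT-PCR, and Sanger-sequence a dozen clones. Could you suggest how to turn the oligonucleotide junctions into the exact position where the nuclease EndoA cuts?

Your ligation cannot capture EndoA's original 5′-hydroxyl end. In this mutant, genome-wide monophosphate sequencing gives peaks two nucleotides downstream, sometimes four or more. If your clones capture those same ends, all twelve could agree on the wrong bond, and subtracting two wouldn't reliably repair it.

Locate the cut with end-enriched RNA sequencing (Rend-seq), which recovers the original end through cDNA circularization. Then map the upstream fragment's 3′ end by Rend-seq, including T4 polynucleotide kinase dephosphorylation, in a strain lacking PNPase, RNase R, RNase PH and YhaM. Report the bond where those ends meet.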